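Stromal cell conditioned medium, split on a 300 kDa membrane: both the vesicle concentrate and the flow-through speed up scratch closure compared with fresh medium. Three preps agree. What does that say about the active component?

My best bet is a soluble factor, with or without a vesicle contribution, but the split alone doesn't establish that. One soluble factor could explain both results, because the concentrate still contains the original medium and these membranes retain plenty of free protein as they foul. Vesicle leakage is less likely at 300 kDa, but cutoffs are nominal, and if the assay saturates at a low dose, a small leak could make the flow-through look as active as the concentrate.

I'd test it in this order:

1. Run unconditioned medium through the same process. Fresh medium doesn't control for concentrated serum or supplements, which can speed closure themselves.
2. Wash the concentrate with five or more volumes of buffer, or use size exclusion chromatography. Activity that stays with the vesicles supports a separate contribution, while activity that leaves with the protein suggests carryover.
3. Check the flow-through for particles and CD63 or CD81, concentrating it before blotting. These checks can miss a small leak, so spin it at 100,000 g and retest either way. Activity that stays in the supernatant supports a soluble factor, while activity that moves to the pellet suggests leaked vesicles.
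4. Compare dilution series of whole medium, each fraction and the recombined fractions, matched by starting volume. A twentyfold concentrate that only equals neat flow-through may hold little of the total activity, unless the assay is saturated.

If the activity is soluble, a 3 kDa split and a heat treatment will help distinguish a protein from a metabolite. Count cells or include mitomycin C too, since faster closure can reflect proliferation as well as migration.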